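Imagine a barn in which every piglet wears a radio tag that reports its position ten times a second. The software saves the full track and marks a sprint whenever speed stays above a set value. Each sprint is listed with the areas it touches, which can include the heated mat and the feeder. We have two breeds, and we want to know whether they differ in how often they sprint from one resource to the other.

Remember that a piglet has to speed up and slow down. The marked sprint may start after it leaves the feeder, so a real crossing gets listed as mat-only. Before comparing breeds, take the track from one second before each sprint to one second after it, adjusting that margin to when speed returns to baseline. Label it again as mat, feeder, both or neither, and report both versions. The first tells you where piglets were fast, and the second tells you their route. A breed difference confined to the first may just reflect where they accelerate.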